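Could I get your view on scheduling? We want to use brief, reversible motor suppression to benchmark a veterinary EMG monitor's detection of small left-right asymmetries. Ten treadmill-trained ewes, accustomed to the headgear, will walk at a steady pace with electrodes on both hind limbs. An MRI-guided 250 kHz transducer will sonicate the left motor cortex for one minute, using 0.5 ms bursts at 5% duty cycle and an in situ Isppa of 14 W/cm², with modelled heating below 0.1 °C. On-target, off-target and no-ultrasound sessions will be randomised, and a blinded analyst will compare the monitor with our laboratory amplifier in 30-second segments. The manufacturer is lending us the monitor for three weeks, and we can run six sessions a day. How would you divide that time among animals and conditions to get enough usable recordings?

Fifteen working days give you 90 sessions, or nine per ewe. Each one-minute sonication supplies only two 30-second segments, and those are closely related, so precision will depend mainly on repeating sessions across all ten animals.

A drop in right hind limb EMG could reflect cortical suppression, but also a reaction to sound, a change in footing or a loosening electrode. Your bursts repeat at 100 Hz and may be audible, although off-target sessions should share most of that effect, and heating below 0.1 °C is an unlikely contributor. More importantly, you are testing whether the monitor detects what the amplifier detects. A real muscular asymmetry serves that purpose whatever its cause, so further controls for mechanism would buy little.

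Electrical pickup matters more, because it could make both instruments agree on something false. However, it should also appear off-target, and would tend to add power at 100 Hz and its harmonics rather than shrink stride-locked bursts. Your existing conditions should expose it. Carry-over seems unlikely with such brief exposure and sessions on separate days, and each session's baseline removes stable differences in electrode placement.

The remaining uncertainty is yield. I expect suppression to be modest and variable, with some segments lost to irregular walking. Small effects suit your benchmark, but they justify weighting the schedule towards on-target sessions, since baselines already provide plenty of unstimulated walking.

Those losses would be far worse if the stimulus itself disrupted walking. Have these ewes experienced the ultrasound, or only the headgear? Nothing in the settings predicts their response, but experiments in awake sheep have found that most jerk or shake their heads near 14 W/cm², despite training. Discarding disturbed segments could then remove most of your exposure data. Tolerated levels tend to be around a third of that intensity, occasionally a tenth, though the evidence is limited.

Reserve the first three days for setup and a ten-second trial in every ewe, lowering the intensity and retesting until she shows no reaction. Use the remaining slots on those days to check that the reduced doses still produce a small, reversible right-sided decrease on the laboratory amplifier.

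Then run six randomised sessions per ewe over ten days: three on-target, two off-target at her individual intensity, and one without ultrasound. Record both instruments together, and leave the final twelve slots for failures.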